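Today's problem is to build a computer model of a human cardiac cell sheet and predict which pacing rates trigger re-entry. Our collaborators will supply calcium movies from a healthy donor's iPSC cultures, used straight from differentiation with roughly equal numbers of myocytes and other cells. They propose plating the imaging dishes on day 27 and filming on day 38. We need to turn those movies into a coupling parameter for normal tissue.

Mixed cultures like these can lose much of their ability to knit back together at around day 20 of differentiation. Break them up on day 27, and you risk filming loosely joined islands. Your fitting routine will translate that into weak coupling, and your supposedly healthy model may develop re-entry far too easily.

So your first modelling decision is a request to the bench. Ask them to plate on days 12-18, say day 14 if coordinated beating has started, and keep those dishes until day 38. The cells are just as old when filmed, and they have had well over the ten days you should allow for recovery.

Before fitting, confirm that the sheets follow every stimulus at 60 and 100 bpm with intact wavefronts. Check their speed and fastest captured rate against wells of equal age that were never dissociated. Only then tune coupling to match velocity and simulate faster pacing.

Remember that day 20 is a rough boundary drawn from very few lines. For this donor, plating on days 14, 18 and 24, with filming on day 38, will test it.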